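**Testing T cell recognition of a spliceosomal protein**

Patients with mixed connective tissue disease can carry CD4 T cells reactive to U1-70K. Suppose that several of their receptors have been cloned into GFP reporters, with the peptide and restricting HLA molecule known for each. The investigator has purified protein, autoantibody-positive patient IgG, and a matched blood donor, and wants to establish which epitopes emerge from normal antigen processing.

The conventional test feeds protein to dendritic cells and demands a rise over unfed cells. Yet dendritic cells contain their own U1-70K and may already present it. A truly autoreactive receptor can then respond equally in both cultures, and its epitope is wrongly labeled cryptic.

The remedy is to examine the baseline itself. Add HLA-blocking antibody or its isotype, at 10 µg/mL, to unfed as well as fed presenters. Culture 50,000 reporters overnight with 50,000 dendritic cells, 50,000 monocytes, or 300,000 blood mononuclear cells. For efficient feeding, preincubate protein with patient IgG for an hour, using final concentrations of 2 and 20 µg/mL respectively.

In unfed cultures, subtract percent GFP-positive cells under blockade from the isotype value. A large difference suggests endogenous presentation. Retain that receptor and measure fed minus unfed on the weaker presenters, where dependence on added protein may remain visible. Activity without presenters points instead to tonic signaling.

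How often endogenous presentation obscures responses is unknown. Because alloreactivity and cross-reactivity are also blockable, verify the source by knocking down U1-70K and testing donors who share only the restricting allele.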